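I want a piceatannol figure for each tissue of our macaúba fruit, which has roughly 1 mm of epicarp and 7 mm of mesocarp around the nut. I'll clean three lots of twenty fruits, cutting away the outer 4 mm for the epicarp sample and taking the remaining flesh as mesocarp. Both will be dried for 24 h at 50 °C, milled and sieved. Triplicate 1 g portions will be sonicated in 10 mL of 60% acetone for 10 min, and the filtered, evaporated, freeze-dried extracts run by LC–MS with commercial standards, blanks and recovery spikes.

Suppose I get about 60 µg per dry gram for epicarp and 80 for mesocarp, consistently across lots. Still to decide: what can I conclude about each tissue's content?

Think of where a piceatannol molecule ends up when you cut. If it sits in the outer 3 mm of mesocarp, it goes into the epicarp sample, which is therefore roughly three quarters mesocarp by thickness. If that flesh contains 80 µg/g and dry mass follows thickness, it supplies 0.75 × 80 = 60 µg/g, your entire reading, with none in the skin. The skin is probably drier and denser, but even at 40% of the dry mass it would work out at only 30 µg/g. Any gradient through the flesh would shift that again.

The molecule then spends hours in wounded, warm, moist tissue, where oxidases can consume it and surviving cells might make more. That could alter either figure appreciably, and spikes added at extraction would miss it.

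You can report about 80 µg/g for oven-dried inner mesocarp and 60 for an outer mixture of skin and flesh. You have no epicarp figure, and the skin could contain almost none. Peel off the true 1 mm, scrape away adhering pulp, and analyze it separately from outer and inner mesocarp. Freeze a portion immediately and freeze-dry it to check the effect of the oven.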